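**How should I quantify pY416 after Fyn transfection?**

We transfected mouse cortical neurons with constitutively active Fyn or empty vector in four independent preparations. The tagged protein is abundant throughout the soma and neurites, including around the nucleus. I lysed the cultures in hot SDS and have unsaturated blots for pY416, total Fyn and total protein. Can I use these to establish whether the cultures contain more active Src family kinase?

**Best answer**

Rushing to a surface pull-down/input ratio could wrongly suggest that nothing happened, because both signals can rise together here. That ratio helps when activation is concentrated near the plasma membrane, as after Csk knockdown, where unaffected internal kinase probably dilutes the response. Your Fyn is constitutively active and present throughout the cell, so whole lysates suit the question.

Use your existing blots. Normalize pY416 to total protein, compare each culture with its paired vector control across preparations, and show total Fyn alongside to document expression.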